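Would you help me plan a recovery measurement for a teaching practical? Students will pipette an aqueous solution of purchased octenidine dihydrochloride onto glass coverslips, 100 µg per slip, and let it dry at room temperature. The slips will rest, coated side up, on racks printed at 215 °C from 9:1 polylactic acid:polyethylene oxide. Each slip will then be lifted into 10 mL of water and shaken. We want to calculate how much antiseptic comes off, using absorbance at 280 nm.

Water suits this practical. The case that needs a different liquid is octenidine mixed into that polymer blend and printed at 210–220 °C. Such prints release hardly any drug in water, although three days in 2 wt% Tween 20, a surfactant, releases nearly all of it. In your class, only the rack goes through the printer. The drug stays unheated on glass, and the rack never enters the liquid.

Have the students proceed as follows.

1. Prepare standards in water from the same stock, covering 0 to 12 µg/mL.
2. Shake each coated slip in 10 mL of water, with everyone using the same time and speed.
3. Treat an uncoated slip identically to provide the blank.
4. Read the liquids at 280 nm and convert the blank-corrected absorbances to concentrations.
5. Calculate the recovered fraction as concentration in µg/mL × 10 mL / 100 µg.

Complete recovery corresponds to 10 µg/mL, which lies within the standards. Put plain water on the benches and run the practical as designed.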